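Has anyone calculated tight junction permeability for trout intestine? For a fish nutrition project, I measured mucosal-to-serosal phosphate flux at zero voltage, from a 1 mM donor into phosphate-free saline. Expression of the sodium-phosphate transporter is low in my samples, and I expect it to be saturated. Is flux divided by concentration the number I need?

Only if the opposite flux matches. Saturation puts a ceiling on carrier transport, but diffusion at 1 mM may sit below that ceiling, even with low expression. Using matched intestine at zero voltage, move both the tracer and the 1 mM phosphate to the serosal bath and collect into phosphate-free mucosal saline. If absorption is faster, the difference estimates active transport. Divide the reverse flux by donor concentration to estimate passive permeability, assuming intact edges and no transcellular secretion. Check each segment you use, because proportions from mammals may not apply to trout.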